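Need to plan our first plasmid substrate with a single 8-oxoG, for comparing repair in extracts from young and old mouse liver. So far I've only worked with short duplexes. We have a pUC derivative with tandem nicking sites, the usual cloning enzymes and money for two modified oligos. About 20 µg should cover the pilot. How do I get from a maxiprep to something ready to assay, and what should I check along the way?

Use the nicking sites to swap in your oligo, starting with 100 to 150 µg of plasmid to allow for 20 to 30% recovery. Buy the 8-oxoG oligo and a matching undamaged control, both purified and 5' phosphorylated. Confirm that both nicks fall on one strand, and ideally place the lesion in a restriction site that it blocks.

Nick until a gel shows no supercoiled DNA. Add a fiftyfold excess of an ordinary oligo complementary to the released fragment, heat to 80 °C, cool slowly, and remove the small DNA by PEG precipitation. Successful gapping prevents cutting at a site within the gap.

Anneal a tenfold to twentyfold excess of your insert, then ligate overnight at 16 °C with T4 ligase and fresh ATP. Remove unsealed molecules with T5 exonuclease and column-purify. Try 5 µg first, saving a sample at every step.

On an ethidium gel, the product should run as closed circles. Fpg should nick nearly all the lesion plasmid and spare the control. Resistant circles suggest the original strand reannealed, so repeat the gapping. Avoid phenol and UV exposure of preparative DNA, which add damage.

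Assay restoration of the restriction site, using one substrate batch for both ages and equal protein from several mice each. The ligated circles are relaxed, which is fine for this comparison, but if you later measure patch length, test a gyrase-supercoiled portion too, since topology can affect it in some extracts. If you only need OGG1 incision activity, your short duplexes are simpler and sufficient.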